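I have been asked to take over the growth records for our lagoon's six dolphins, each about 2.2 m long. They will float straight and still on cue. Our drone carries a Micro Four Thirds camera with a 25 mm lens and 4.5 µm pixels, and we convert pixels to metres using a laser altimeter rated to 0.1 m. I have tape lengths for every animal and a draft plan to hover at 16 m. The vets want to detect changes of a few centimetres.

First I should move the starting height to 45 m. Any percentage error in height becomes the same percentage error in length, and tilt and bad returns from water can make the effective error 0.3–0.4 m despite the rating. That is about 2% at 16 m but under 1% at 45 m. For straight animals it outweighs the lost detail, so I expect a third to a half of the spread, with similar mean accuracy.

The evidence is thin and the cause inferred, so I will check against the tape lengths, using separate hovers at several heights. I need to calibrate the lens, correct for tilt if the laser is fixed to the airframe, and smooth spurious readings.

Then I will fit the relative standard deviation as CV² = (s/H)² + (kpH/(fL))² + c², estimating height error s and constant variation c. Height H, pixel pitch p, focal length f and body length L are in metres. Repeated marking gives k in pixels.

The best height is √(Lfs/(kp)), or 46 m if s is 0.35 and k is 2. I will stay within permitted, tested heights and confirm bias, spread and landmark visibility on fresh flights.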